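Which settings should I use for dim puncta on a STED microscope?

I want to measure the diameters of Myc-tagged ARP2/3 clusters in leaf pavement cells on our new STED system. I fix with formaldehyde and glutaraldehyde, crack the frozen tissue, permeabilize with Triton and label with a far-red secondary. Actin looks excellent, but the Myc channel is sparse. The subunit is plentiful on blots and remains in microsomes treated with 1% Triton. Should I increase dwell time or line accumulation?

Change the fixation first, because longer exposures cannot recover extracted protein. Your actin shows that reagents got in, and ARP2/3 can leave aldehyde-fixed cells even though microsomes retain it.

Give fresh tissue 20 minutes in 400 µM MBS, an amine-to-thiol crosslinker, then an hour in 200 µM MBS with 2% formaldehyde and 0.5% glutaraldehyde. Make both baths in PEM with 0.05% Triton. Afterward, 0.1% Triton is tolerated. Simply switching to saponin is unproven.

Support for this is qualitative, so image samples with and without MBS identically, including untagged leaves.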